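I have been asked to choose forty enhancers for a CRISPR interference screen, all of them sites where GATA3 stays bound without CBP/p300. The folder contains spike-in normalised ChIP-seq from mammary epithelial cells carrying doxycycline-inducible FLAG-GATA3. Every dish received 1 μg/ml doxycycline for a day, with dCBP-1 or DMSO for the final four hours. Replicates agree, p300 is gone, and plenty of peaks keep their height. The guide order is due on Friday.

My list will only be useful if a steady peak means steady binding per molecule, and I can't find a FLAG blot. Even a few hours of CBP/p300 degradation can push up expression of a doxycycline-driven transgene. Below saturation, signal roughly follows abundance multiplied by binding per molecule, so 1.5 times the GATA3 would conceal a one-third loss. I could fill the screen with the very enhancers I am meant to exclude. The spike-in corrects for recovery and sequencing depth, leaving any extra GATA3 in the signal.

The evidence for this rise is narrow, and the masking is an inference, so I will check our line before ordering. I need a quantitative blot of nuclear FLAG from both arms on the original schedule. If the levels agree, I can use the existing peaks. Otherwise, I will vary doxycycline in the degrader arm until FLAG matches DMSO, then repeat the ChIP, verifying the match and CBP/p300 loss in that batch. Enhancers that still hold their signal go on the list. For now, they are only "unchanged at equal doxycycline".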